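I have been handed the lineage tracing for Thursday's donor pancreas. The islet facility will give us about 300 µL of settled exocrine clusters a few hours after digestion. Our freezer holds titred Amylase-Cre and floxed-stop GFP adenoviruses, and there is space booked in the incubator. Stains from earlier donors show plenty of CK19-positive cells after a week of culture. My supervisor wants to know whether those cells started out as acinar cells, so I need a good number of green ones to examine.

My first instinct is to leave cells and virus in the incubator overnight. But Cre needs an active Amylase promoter, and at 37°C these cells rapidly turn it off as they become duct-like. I would be losing the promoter while delivering the vector.

At 4°C they stay acinar and adenoviral transduction still works. They probably collect vector in the cold, then make Cre on rewarming before the promoter fades. The exposure has to be long as well as cold, since three cold hours can do worse than three warm ones.

Here is my order of work.

1. On Thursday I will wash the intact clusters twice in PBS, allowing five minutes for settling each time.
2. I will resuspend them in cold, serum-free Advanced RPMI with antibiotics.
3. Each virus goes in at 100 infectious units per cell, so its volume is 100 × cell number ÷ infectious titre.
4. The cells spend the whole night at 4°C.
5. On Friday I will wash off free virus and add medium with 5% fetal bovine serum. At 10 mL per 100 µL of settled cells, I need about 30 mL.
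6. I will culture at 37°C in non-adherent dishes, feeding every other day.
7. After five warm days I will count green cells per nucleus and stain for CK19. Looking on Friday morning would be pointless, because cold cells make almost no GFP.

I can hope for a little under a third to be labelled. That expectation applies to directly plated cells and rests on limited evidence, so I will check my suspension cultures against a warm overnight portion from this donor. Reporter alone will reveal leakiness, and constitutive GFP virus will separate failed delivery from a silent promoter. I also need an early amylase stain to confirm specificity, because rewarmed cells will still lose their acinar markers.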